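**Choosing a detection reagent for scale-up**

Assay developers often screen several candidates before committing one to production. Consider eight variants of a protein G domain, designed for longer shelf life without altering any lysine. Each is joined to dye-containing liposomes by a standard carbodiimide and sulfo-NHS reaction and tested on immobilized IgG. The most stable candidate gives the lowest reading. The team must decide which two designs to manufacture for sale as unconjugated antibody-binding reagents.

Discarding candidates on these readings risks losing the best product. Random amine coupling can silence an active variant even when lysines are conserved, probably through poorer yield or unfavorable orientation.

Selection should instead rest on uniform attachment. Each candidate receives the same Avi-tag, distant from its IgG-binding surface, and is biotinylated with BirA and freed of excess biotin. Candidates are then compared on one streptavidin-liposome batch at equal loadings, at or below the titration peak. Because the artifact's frequency is unknown and liposomes measure avidity, finalists are confirmed as free proteins by BLI.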